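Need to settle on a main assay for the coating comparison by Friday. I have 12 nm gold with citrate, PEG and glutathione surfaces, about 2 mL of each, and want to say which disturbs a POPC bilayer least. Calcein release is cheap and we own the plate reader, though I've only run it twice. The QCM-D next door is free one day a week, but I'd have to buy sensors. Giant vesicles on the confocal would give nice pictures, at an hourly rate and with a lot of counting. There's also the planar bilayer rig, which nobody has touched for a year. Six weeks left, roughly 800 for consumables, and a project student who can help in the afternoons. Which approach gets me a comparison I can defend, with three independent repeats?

Make calcein release your main assay. It's the only option that comfortably fits three coatings, several doses and three independent repeats into your time and budget, and the student can run it in afternoons.

Extrude 100 nm POPC vesicles in 50 to 70 mM calcein at pH 7.4, and remove free dye on a Sephadex G-50 column in dilute HEPES osmotically matched with sucrose. Use 100 µL per well at about 25 µM lipid, reading at 485/520 nm for an hour before adding 0.1% Triton. Compare five twofold dilutions at matched particle numbers, in duplicate. Starting from 20 µL of stock per well, that takes about 80 µL of each gold per buffer per plate, leaving enough for controls and pilots.

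Run each plate with both the sucrose buffer and matched HEPES saline. Citrate gold can make phosphocholine vesicles leak in 100 mM NaCl yet cause almost no release in low salt, a joint effect that a saline blank cannot reveal. The other coatings may behave differently, so rank them separately in each buffer, with saline the closer match to physiological conditions.

In both buffers, include untreated vesicles, particle supernatants, melittin as a positive control, and free calcein with every gold dose, because gold can dim the signal and make a damaging coating look gentle. Check each colloid in the buffers first, ideally before Friday. Citrate gold will probably aggregate in saline, and glutathione gold may. If so, report that alongside the saline ranking.

Spend two weeks practising and finding the dose range, two on three separately prepared vesicle batches, and keep two for reruns and writing. Fix your endpoint beforehand, such as corrected release at 60 minutes, and treat batches as your replicates. Lipid, dye, resin, plates and melittin should fit your budget if you can borrow an extruder.

The main risk is that none of them leaks, especially in sucrose, which supports a claim about permeability but gives no ranking. Keep about half the money for QCM-D sensors in that case, since it can reveal binding without leakage. Use the confocal only if you need an illustration of shape changes, and leave the planar rig alone, as reviving it could take all six weeks.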